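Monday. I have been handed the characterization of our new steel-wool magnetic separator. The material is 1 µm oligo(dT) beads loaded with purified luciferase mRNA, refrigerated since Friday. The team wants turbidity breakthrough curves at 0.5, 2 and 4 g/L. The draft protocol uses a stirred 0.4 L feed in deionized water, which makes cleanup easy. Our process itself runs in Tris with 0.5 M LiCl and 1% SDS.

I should run these curves in process buffer and verify that the feed contains single beads. My instinct says that water preserves charge repulsion, but loaded beads can grow into 3–6 µm clumps there within minutes, despite hard stirring. In our salty SDS buffer they should hold near 1.1 µm. Clumps are easier to catch, so water could flatter the separator.

A weekend in the refrigerator causes clumping even in buffer. Before every run I will probe-sonicate for one minute at about 50 kW/m³. I can calibrate that from the warming of water, using P/V = ρ·cp·ΔT/Δt, with density ρ and specific heat capacity cp.

I will start at 4 g/L, where growth would be fastest, sizing immediately and every five minutes and checking under the microscope. Sizing must continue during separation, because clumping both lowers turbidity and improves capture. Any drift means sonicating again.

Afterward I will check binding capacity. Whether bound RNA survives sonication intact is unknown, so I will run a gel before anyone reuses it.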